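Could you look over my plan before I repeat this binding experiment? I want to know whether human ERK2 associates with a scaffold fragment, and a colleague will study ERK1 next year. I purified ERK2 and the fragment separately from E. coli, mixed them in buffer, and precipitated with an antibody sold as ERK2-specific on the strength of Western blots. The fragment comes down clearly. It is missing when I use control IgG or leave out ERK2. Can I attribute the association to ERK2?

A hasty assignment can credit ERK2 with ERK1's partners when a lysate contains both, because an antibody that is selective on blots may capture both folded proteins. That situation calls for an ERK1 blot and a pulldown from ERK2-knockout cells.

Your proteins were purified from E. coli, which makes no ERK1, so the tube holds no sister kinase to capture. Your controls already show that fragment recovery requires ERK2. Repeat the experiment as designed, show the input and control lanes, and report that ERK2 associates with the fragment in vitro.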